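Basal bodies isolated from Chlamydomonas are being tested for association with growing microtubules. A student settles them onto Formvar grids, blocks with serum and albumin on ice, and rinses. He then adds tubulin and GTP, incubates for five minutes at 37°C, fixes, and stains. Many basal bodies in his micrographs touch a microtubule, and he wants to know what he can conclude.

**1. How do contacts arise in these images?**

A basal body may capture or nucleate a microtubule, or a microtubule may stick to the film next to it. Formvar blocked only on ice can be adhesive at 37°C, possibly because warming exposes fresh sites. His count may therefore be inflated.

**2. What should he change?**

He should repeat the experiment with a second block at the assay temperature. After the cold blocks and rinse, he floats the grids on 10% goat serum with 1:100 protease inhibitor cocktail for 15 minutes at 37°C, rinses briefly, and adds tubulin. Prewarming in buffer alone supplies no protein to cover exposed sites.

**3. How can he tell whether it worked?**

Evidence for this step is mostly qualitative and comes from one system, so he should test sample-free grids. Unblocked grids confirm polymerization, cold-blocked grids reveal his original background, and twice-blocked grids should be almost empty. If they are not, he lengthens the warm block. Contact exceeding that of similarly sized, identically blocked beads then supports association, without separating capture from nucleation.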